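What does a good positive control actually buy me? I've been reading about an antibody that recognises one variant of the receptor CD16A. It works well on donor cells, but engineered cells with that very variant can stain poorly and be mistyped, probably because they carry far fewer receptors. Sequencing settles their identity.

Then there is yeast Chk1, whose phosphorylation slows it on a gel. Wild type shifts plainly, while a mutant can seem unmodified until it is concentrated and probed for the phosphorylated site. Both controls vouch for abundant signal and leave scarce signal untested.

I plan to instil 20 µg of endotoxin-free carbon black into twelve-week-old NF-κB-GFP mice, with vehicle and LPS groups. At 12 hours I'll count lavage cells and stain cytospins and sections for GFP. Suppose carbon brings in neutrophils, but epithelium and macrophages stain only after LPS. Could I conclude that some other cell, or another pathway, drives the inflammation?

My LPS lungs are the donor cells and the wild-type band over again. My carbon lungs are where signal would be scarce. They can be blank in every cell type even while epithelial chemokine genes are strongly induced, probably because the staining isn't sensitive enough. So neither conclusion follows, and I could waste months by crossing off the cells that actually respond.

I need to assign responders by qPCR of purified populations. I'll make at least four independent preparations per group, isolating type II cells at 12 hours and macrophages at 3, 6 and 12. The macrophages must be sorted so that neutrophil RNA doesn't mimic activation. I'll measure Cxcl1, Cxcl5, Tnf, Il1b, Nfkbia and Nfkbiz against Actb and Hprt. A claim about NF-κB itself would need something direct, such as DNA binding. To call a population responsive, though, I'll require only that several targets rise reproducibly over vehicle, and GFP gets no veto.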